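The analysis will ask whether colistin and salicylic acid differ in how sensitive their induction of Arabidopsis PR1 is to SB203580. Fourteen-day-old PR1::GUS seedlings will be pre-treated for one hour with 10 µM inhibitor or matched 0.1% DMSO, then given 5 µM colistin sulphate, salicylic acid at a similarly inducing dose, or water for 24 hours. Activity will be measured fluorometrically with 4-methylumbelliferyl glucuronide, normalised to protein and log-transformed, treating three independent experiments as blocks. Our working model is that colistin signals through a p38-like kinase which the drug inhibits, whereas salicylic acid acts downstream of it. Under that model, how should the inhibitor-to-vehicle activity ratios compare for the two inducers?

Each ratio compares an inducer plus SB203580 with the same inducer plus DMSO, so I need to ask what else the drug changes and whether that cancels between inducers.

At 10 µM it could depress transcription, seedling health or GUS activity generally. That would lower both ratios, but a proportional loss drops out when I compare them on the log scale. To mimic the model, the suppression would have to be substantially stronger with colistin. Similar induction levels make a difference in reporter saturation unlikely, and inhibitor carried into the assay is heavily diluted. General suppression could therefore pull the salicylic acid ratio below one, but should not create the contrast.

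Could colistin admit more inhibitor by disturbing membranes, or become toxic in combination? That would not cancel. However, SB203580 already crosses membranes and has an hour's head start, while 5 µM is a modest colistin dose for plant cells. I would expect a small effect, and damage large enough to matter should show in seedling appearance and protein yield.

Under the model, then, I expect the colistin ratio to be well below one and the salicylic acid ratio to be near one, because salicylic acid enters beyond the block. The colistin ratio need not reach zero, since basal activity remains: complete inhibition of a tenfold induction would give about 0.1. I would test the inducer-by-inhibitor interaction on log activity with experiment as a block, expecting the colistin ratio divided by the salicylic acid ratio to be below one, and use the water pair to check basal effects. That result would support the proposed ordering, although it would not identify the drug's target, as plants have no true p38 orthologue.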